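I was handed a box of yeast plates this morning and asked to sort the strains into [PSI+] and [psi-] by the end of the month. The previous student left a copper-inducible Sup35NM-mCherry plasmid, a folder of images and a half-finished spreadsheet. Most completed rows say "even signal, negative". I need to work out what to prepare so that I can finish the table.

Ordinarily I would carry on calling dots positive and even signal negative, but this plasmid makes most [PSI+] cells look even as well. I could misfile entire strains. The suspected cause is cleavage into soluble fragments that keep fluorescing, so bright images prove little. I will reset those negative rows to undetermined.

My first need is therefore a different reporter. Nothing here requires red, so I will get Sup35NM-GFP, with Sup35NM-TagRFP-T as a fallback.

I also need established [PSI+] and [psi-][pin-] strains carrying that reporter in every session. All cultures will get 50 µM copper sulfate, and I will image at the earliest time the positive has distinct foci. If it never does, I cannot use that session's negatives.

The spreadsheet needs the fraction of cells with foci beside both control values, plus a separate count of rings and rods, which suggest newly formed aggregates in [psi-][PIN+] cells. Finally, I will back up the calls by testing for SDS-resistant Sup35 on semi-denaturing agarose gels.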